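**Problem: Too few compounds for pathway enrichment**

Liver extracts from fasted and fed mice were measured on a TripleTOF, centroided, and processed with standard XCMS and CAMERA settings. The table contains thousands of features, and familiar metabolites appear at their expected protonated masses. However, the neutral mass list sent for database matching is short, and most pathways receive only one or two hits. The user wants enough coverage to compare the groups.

**Likely cause:** The default centWave `prefilter = c(3, 100)` can remove weak adducts and fragments while sparing [M+H]+. CAMERA cannot calculate a mass from that ion alone, so the compound never reaches enrichment.

**Fix:** Repeat peak picking with `prefilter = c(0, 0)` and `noise = 0`. Reducing `snthresh` will not help, because it acts later. Group with `groupFWHM`, relaxing or skipping `groupCorr` if it splits known pairs. Intensity scales vary, so confirm that familiar metabolites regain their companion ions and correct masses before rerunning enrichment.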